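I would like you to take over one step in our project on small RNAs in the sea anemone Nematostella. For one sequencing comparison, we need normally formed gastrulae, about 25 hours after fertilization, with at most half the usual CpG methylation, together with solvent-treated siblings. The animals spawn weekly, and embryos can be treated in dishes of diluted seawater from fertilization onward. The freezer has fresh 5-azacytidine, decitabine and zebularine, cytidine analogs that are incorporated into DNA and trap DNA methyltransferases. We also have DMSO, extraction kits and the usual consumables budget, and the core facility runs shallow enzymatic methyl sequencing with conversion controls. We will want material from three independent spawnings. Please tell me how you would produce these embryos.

The easy route is to titrate the three analogs and take the highest dose that leaves normal gastrulae, so let's see whether such a dose is likely to exist. Methylation falls mainly by dilution during replication, and these embryos divide many times before 25 hours, so time is sufficient. Azacytidine and decitabine decay in water, but fresh solution would fix that.

The mechanism worries me more. These drugs remove methyltransferase activity by cross-linking the enzyme to DNA, so demethylation and damage are the same event. An egg probably carries a large maternal supply of DNMT1, and trapping enough to halve methylation would put many lesions in front of rapidly cycling replication machinery. Lowering the dose reduces both effects together. Zebularine is gentler but also weaker, and azacytidine additionally enters RNA, which is awkward for your readout. I would expect either healthy, largely methylated embryos or abnormal ones, and even normal-looking survivors could have small RNA changes caused by damage.

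So we need inhibition without cross-links. A morpholino would leave maternal protein untouched, possibly acting too late. From my knowledge of the pharmacology, GSK-3484862 inhibits DNMT1 noncovalently without being incorporated, and it should fit a consumables budget. It was developed against the mammalian enzyme, so activity in an anemone is a risk, although conservation of DNMT1 makes it a good bet.

I would use the first spawning as a pilot, exposing dejellied zygotes continuously to roughly 1, 5, 20 and 50 µM, as solubility allows, with matched DMSO throughout. At 25 hours I would score gastrulation and send pools for shallow methyl sequencing, choosing the lowest dose that comfortably halves CpG methylation while morphology and timing match the controls. Then I would split three independent spawnings between that dose and DMSO, extracting RNA and DNA from each pool so that every library has its own methylation measurement.

I am fairly confident this has better odds than anything in the freezer. Let's order GSK-3484862 and make the embryos with that.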